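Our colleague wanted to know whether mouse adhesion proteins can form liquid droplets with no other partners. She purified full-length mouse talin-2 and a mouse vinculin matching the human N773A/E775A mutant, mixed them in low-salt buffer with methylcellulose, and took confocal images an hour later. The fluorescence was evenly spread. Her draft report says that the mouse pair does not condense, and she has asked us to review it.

The conclusion is premature, because her vinculin is probably still too closed. Two contacts fasten its head to its tail, and her mutations loosen just one. With talin also autoinhibited, either remaining contact is enough to prevent droplets. She should repeat the work as follows.

1. Rebuild full-length vinculin with the equivalents of all five human substitutions: N773A and E775A in the head, and K944Q, R945Q and K1061Q in the tail. Confirm the positions by alignment. Bacterial expression with a C-terminal SNAP–His tag allows labelling. The talin-binding D1 fragment cannot stand in, probably because it does not link talin dimers.
2. Keep talin-2 and its dimerisation domain. Talin-1 makes smaller droplets. The equivalent of talin-2 E1772A should increase condensation, but will still need a partner.
3. Premix the stocks and dilute into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Count the salt that the stocks bring, since condensation is sensitive to it.
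4. Try an equimolar series from 1 to 6 µM. Image after an hour at room temperature, and choose concentrations by total droplet volume.
5. Look for spheres that fuse and recover from photobleaching. Match their ages, because recovery slows with time.
6. Include wild-type vinculin and the fivefold mutant with A50I, which blocks talin binding. Both should fail. Talin lacking its dimerisation domain should condense poorly.

If the field stays uniform, she should verify the construct before raising the crowder. Opening talin with integrin β1D peptide or PI(4,5)P2 bilayers would remove the need for mutations, but would answer another question. The recipe rests on human vinculin in low-salt, crowded buffer, so running her original mutant alongside will show whether it carries over to mouse.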